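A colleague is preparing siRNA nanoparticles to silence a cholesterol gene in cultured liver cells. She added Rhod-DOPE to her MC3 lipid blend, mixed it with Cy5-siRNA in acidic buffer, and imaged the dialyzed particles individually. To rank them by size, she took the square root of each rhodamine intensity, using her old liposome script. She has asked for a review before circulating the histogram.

The square root should probably be a cube root. Her script assumes that the labelled phospholipid stays in the shell. However, Rhod-DOPE is anionic and MC3 is cationic during acidic mixing, so the dye is probably captured inside with the RNA. Its brightness then follows volume.

She should recalculate relative radii as r₂/r₁ = (I₂/I₁)^(1/3). A spot eight times brighter than another has twice the radius, where her script assigns it 2.8 times, so her histogram is likely too broad. If loading is uniform, she should also expect nearly the same Cy5/rhodamine ratio at every size.

Volume scaling is known for MC3 particles carrying mRNA, and the charge explanation remains untested, so her siRNA version needs a check. She can plot log rhodamine against log Cy5 from her existing images, leaving out cargo-free particles. With uniform loading, a slope near 1 supports the cube root, while 2/3 supports her original choice. A batch with labelled PEG-lipid, which does report area, should give 2/3 and confirm that she can distinguish the two.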